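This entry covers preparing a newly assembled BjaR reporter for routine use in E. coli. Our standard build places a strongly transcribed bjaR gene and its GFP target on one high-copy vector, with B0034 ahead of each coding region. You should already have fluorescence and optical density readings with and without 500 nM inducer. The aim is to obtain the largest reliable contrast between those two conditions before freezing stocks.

1. Test a bjaR knockout. Continue if background disappears. Otherwise, fix the reporter promoter or readthrough, because BjaR is not the source.

2. Replace the activator's B0034 with B0033, nominally a hundredfold weaker. This matters most. Strong translation seems safe, but excess BjaR signals without inducer and can reduce maximum output, so weakening can improve both ends.

3. Make an even weaker version using an inefficient start codon, since the optimum may lie lower. Retain B0034 on GFP to preserve brightness.

4. Titrate all three. Fit background-corrected fluorescence per optical density against concentration c with S = b + (a − b)c^h/(EC50^h + c^h). Examine baseline b and plateau a separately, because they can move oppositely.

5. Require EC50 × 19^(1/h) ≤ 500 nM, where h is the Hill coefficient. Weakening raises the half-maximal concentration, EC50, and this limit preserves 95% of the response.

6. Freeze the qualifying design with the highest S(500 nM)/b, checking that its baseline is distinguishable from autofluorescence. Retest in each new strain or backbone, since the supporting evidence is limited.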